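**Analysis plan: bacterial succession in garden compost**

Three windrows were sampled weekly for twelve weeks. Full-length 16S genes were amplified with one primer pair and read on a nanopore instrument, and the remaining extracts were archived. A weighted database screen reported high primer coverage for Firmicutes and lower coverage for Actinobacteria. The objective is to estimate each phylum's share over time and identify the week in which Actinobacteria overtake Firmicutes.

These long reads still come from competitive PCR, and the competitors change weekly. Despite lower coverage, Actinobacteria will be overrepresented whenever they amplify above the community average, so the apparent crossover could be early or late.

We will assay both phyla and total bacteria by qPCR in the archived extracts. For each phylum and week, log[read share/(phylum copies/total copies)] will receive a two-sided comparison with zero across windrows. Crossover dates from both methods will be reported.

Unweighted mismatch counts, which tentative evidence favors, will be evaluated alongside weighted scores against these deviations.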